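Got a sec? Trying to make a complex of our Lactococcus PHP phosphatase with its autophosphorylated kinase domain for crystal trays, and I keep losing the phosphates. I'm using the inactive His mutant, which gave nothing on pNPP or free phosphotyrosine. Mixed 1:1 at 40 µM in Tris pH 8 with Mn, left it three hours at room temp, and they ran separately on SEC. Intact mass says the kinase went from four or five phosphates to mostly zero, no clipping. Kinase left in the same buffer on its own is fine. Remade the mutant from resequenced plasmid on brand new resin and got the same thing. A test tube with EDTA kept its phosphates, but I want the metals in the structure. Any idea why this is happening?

Your His mutant is most likely still active on the kinase. A PHP phosphatase missing a metal-binding His can look dead on pNPP and phosphotyrosine yet still strip its partner. At 1:1, each enzyme only needs to turn over four or five times in three hours, and contacts with the kinase, or the added Mn, may partly compensate for the weakened site. This fits the EDTA result, and losing the phosphates could explain the separation on SEC.

I'd change the conserved catalytic Arg in motif III to Ala in the wild-type background. That is more likely to stop turnover and leaves the metal ligands intact, but confirm it on the kinase itself. Purify it identically and compare both mutants with the kinase at 40 µM, alongside kinase alone, quenching samples in EDTA at 0, 10, 30 and 180 minutes for intact mass. Little or no loss with the Arg mutant points to residual activity in the His mutant. An unchanged rate suggests the less likely cause, a metal-dependent host phosphatase that copurifies each time, so add ion exchange and SEC to the prep.

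For trays, I'd use the Arg mutant, provided it is folded and the phosphates survive several days at drop concentration and temperature. Recheck binding, since this Arg also helps hold the phosphate. If activity persists, add a second mutation, such as changing a conserved metal-binding Asp to Asn, and check metal occupancy by ICP-MS or anomalous signal, since mutating ligands can cost you a metal.

Meanwhile, try your current mutant without added Mn, mixing on ice for five minutes and setting trays directly at 4 °C with a 1.2-fold excess of kinase. Favour conditions around pH 6 to 6.5, where these enzymes are slower. Alternatively, crystallise with EDTA, wash it out, and soak briefly in 1 to 5 mM Mn just before freezing. Vanadate or tungstate is a fallback, though either may displace the phosphotyrosine.

Before making anything, run the EDTA mixture on SEC. Coelution would support the soaking route. If they still separate, binding either needs the metals or is too weak for SEC, which needn't prevent crystallisation.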